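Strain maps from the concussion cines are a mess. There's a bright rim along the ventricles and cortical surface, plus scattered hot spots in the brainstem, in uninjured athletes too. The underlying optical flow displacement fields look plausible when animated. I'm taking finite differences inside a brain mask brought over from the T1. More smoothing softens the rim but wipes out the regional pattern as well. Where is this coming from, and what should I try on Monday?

Most likely you are differentiating across the boundary between brain and CSF. Optical flow reads CSF flow and changing brightness as motion, and its regularisation spreads that into adjacent tissue. The animation still looks plausible, but a 50 micron error across 2 mm is 2.5% strain, enough to swamp the real signal. Smoothing then spreads the error inward.

On Monday, take a few controls and first check whether you zero the displacement outside the mask before differentiating, since that alone creates a rim. Overlay the mask on the cine too, because a T1 mask can be misregistered or include ventricles. Then erode it by one, two and three voxels, using only derivatives whose whole stencil lies inside. A rim that follows the new edge means a masking bug. One that disappears after one voxel suggests partial volume or misregistration, while a gradual fade suggests the tracking has spread CSF motion inward.

For the fix, segment on the mean cine image and exclude CSF from the tracking itself if your code allows. Replace finite differences with a local linear fit to displacement, starting with a neighbourhood five voxels wide, using tissue voxels only, and calculate strain from the slopes. Drop any further smoothing, and reject fits with few voxels or large residuals.

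The brainstem spots are probably a mixture of basilar and CSF pulsation, ghosting, and noise where there is little texture to track. Check a temporal standard deviation map of the raw cine. Spots that line up with vessels or CSF along the phase encoding direction suggest ghosts and should be excluded. Spots that move between repeat scans suggest noise, so keep only the first few cardiac harmonics.

Before comparing groups, shift one frame rigidly by known subvoxel amounts, add realistic noise and run the pipeline. Any strain it reports is error. If your regional pattern is no larger, report regional displacement instead, and consider DENSE for future scans.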